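Skimming, I would take a response lost with YAP S94A to require TEAD, the partner that this mutant gene regulator cannot bind. But the mutation also weakens association with another partner, SRF. In mammary cells it can abolish responses that removing TEAD actually increases.

The SH2 domains of some kinases raise a similar difficulty. They grip phosphorylated partners and also activate the catalytic domain by touch. A pocket mutation can leave the domain folded yet disturb the touching surface, which possibly explains activity losses blamed on binding. Both mutants are named for one defect and can carry two.

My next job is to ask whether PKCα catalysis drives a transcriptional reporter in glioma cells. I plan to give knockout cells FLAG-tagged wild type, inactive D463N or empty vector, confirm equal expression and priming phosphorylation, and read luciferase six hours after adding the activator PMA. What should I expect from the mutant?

I too am relying on a mutant's name. Catalysis is my intended loss, like TEAD or pocket binding. PKCα's shape-dependent interactions are the possible bystanders, like SRF or the activating surface. So I could get a flat reporter whether or not catalysis matters, and my blots would reassure me either way.

A primed kinase-dead protein can lack more than activity, and its failure alone won't establish a catalytic requirement. D463N binds ATP over 1,000-fold more weakly than wild type and can diverge from it in cells. Equally inactive D463H loses about 100-fold and mimics or exaggerates wild type. ATP occupancy is an unproven explanation, and other labs get mixed results, so I need my own check. I'll add D463H, titrate ATP and ADP against all three proteins, and follow degradation after 0, 4 and 24 hours of 500 nM PMA. I'll weight the mutant that tracks wild type, and retest any D463H rescue for overshoot at endogenous expression.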